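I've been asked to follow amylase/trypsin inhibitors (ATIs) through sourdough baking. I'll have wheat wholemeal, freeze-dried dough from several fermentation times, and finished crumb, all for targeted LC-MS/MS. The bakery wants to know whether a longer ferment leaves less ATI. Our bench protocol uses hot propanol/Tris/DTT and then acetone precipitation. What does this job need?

A rushed answer could credit fermentation for a low reading that came from my sample preparation. In some wheat flours, our protocol gives smaller ATI totals than mild bicarbonate, despite extracting lots of protein. The marked shortfalls are in 0.19, 0.53 and WASI. I can't assume such a bias would stay constant from flour to loaf.

My starting choice is therefore 50 mM ammonium bicarbonate at pH 7.8. I'll give 50 mg of powder two half-hour rounds in 0.5 mL at 22°C, spin at 3,550 × g for 25 minutes, and dry the pooled liquid under vacuum.

Not every lab gets the same ranking, and dough or bread might reverse it. So I'll first prepare flour, late dough and crumb both ways, three times each, with labelled peptide standards. After correcting for aliquots, I'll compare each inhibitor and the sum per gram of dry matter.

The whole time course will get one extraction. I'll use bicarbonate unless our bench protocol does at least as well across those three materials.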